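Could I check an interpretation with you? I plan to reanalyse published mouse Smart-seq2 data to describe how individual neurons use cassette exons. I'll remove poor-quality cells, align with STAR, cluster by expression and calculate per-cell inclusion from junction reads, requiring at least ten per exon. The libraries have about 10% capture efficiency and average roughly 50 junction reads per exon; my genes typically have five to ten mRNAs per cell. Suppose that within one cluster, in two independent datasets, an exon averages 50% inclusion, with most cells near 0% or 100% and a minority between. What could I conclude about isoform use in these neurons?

Estimating inclusion from junction reads was developed for bulk RNA, where there are so many transcripts that each read is close to an independent sample. A ten-read threshold relies on that property. In these libraries, five to ten mRNAs captured at 10% efficiency leave only about 0.5 to 1 molecule per gene per cell. Fifty junction reads are therefore usually amplified copies of one or two molecules, and a single molecule can only report 0% or 100% inclusion.

The question is whether this sampling is enough to produce the whole pattern. Suppose every neuron makes both isoforms with equal probability. With roughly Poisson capture, about 60–75% of cells with any signal will have contributed just one molecule, and half of those contributing two will have yielded the same isoform twice. Altogether, roughly 75–90% will appear all-or-none, with a minority between, just as described. The read filter does not remove these cells, and a second dataset with similar capture will reproduce the artefact.

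The supportable conclusion is that the cluster uses both isoforms, at roughly equal levels overall. The data do not show that individual neurons choose one isoform, since uniform mixed splicing predicts the same result, although they do not exclude such choice either. Testing it requires comparing the distribution with a simulation of capture and amplification, and concentrating on genes and cells with roughly ten or more estimated captured molecules. For these scarce transcripts, isoform-specific single-molecule FISH, where the exon permits it, would be more informative than deeper sequencing.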